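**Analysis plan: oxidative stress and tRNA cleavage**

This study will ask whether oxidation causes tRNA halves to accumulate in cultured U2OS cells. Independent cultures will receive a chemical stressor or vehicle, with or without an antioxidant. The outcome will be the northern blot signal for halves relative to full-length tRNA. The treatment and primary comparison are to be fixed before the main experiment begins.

We will use 100 µM menadione for 2 hours, because N-acetylcysteine (NAC) blocks the resulting cleavage in U2OS cells. Arsenite-induced cleavage resists NAC, and peroxide alone induces little or none. Given inconsistent findings among laboratories, a pilot will compare all three, with and without NAC, and record viability. A different pattern or cell death will prompt revised conditions. Attribution to oxidation will additionally require blockade by a non-thiol antioxidant, excluding ascorbate. Once the pilot confirms the pattern, the primary comparison will be menadione versus menadione plus 5 mM NAC.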